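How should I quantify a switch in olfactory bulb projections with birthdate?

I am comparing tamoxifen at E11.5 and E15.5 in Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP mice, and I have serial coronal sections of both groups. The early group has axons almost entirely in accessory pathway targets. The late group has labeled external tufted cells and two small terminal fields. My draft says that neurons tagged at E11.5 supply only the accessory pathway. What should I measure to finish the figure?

Best answer: That draft would wrongly leave main bulb mitral cells out of your early group. Your reporter is bright in accessory neurons and external tufted cells but barely shows mitral axons. It can make a mixed population look purely accessory in every brain. Silencing of the transgene in mitral cells is one possible cause, though that is untested.

I would finish the figure this way, putting most effort into the two tracing controls.

First, find out which cells recombine by crossing Neurog2-CreER to Tau-mGFP-nLacZ and scoring nuclei across your induction days. This readout depends directly on Cre.

Next comes the first tracing control. Give your current cross tamoxifen at E12.5, the peak for mitral tagging. If you cannot see mitral axons when they should be plentiful, you cannot interpret their absence at E11.5.

For the second control, substitute ROSA26-TRE-mGFP and repeat both inductions with the same drivers and dose. You should expect main as well as accessory projections in the early group.

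Then count accessory, mitral and external tufted cells with each reporter. Plot density (labeled cells / layer length) alongside composition (subtype count / all labeled cells), because the small accessory bulb can be densely labeled without dominating the total. Membrane GFP tends to undercount accessory and external tufted cells, probably because bright fibers mask faint cell bodies. These biases are only roughly characterized, so show your counts separately and apply no correction factor.

Finally, compare targets. Believe what both reporters show, which may well include your two small E15.5 fields. Where only one shows a projection, accept it if it traces back to labeled bulb neurons, and treat the blank as a probable detection failure. Make sure the fibers do not belong to labeled cells within the target.

If you must submit now, write: "Axons were detected in accessory targets with TRE-tdTomato-sypGFP; other populations may also have been tagged."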